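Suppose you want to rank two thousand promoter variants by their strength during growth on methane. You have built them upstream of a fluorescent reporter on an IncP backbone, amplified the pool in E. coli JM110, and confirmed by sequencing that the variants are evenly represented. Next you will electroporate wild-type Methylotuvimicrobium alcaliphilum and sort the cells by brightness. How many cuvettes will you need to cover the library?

With that pool, no practical number may be enough. JM110 supplies neither Dam nor Dcm methylation, and in this recipient even missing Dcm can mean empty plates. So reamplify the library in TOP10, which supplies both. The supporting evidence is slim, so pilot the two pools side by side. Then divide the number of transformants you need by the new pool's yield per cuvette. If that answer is still impractical, consider a recipient cured of its native plasmid, because that resident may obstruct IncP vectors even when you deliver them by mating.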